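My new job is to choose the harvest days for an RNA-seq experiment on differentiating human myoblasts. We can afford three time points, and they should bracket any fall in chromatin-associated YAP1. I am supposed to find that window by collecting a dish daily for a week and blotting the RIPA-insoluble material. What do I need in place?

My dates will only be as good as those blots. RIPA pulls YAP1 out of human muscle cell pellets, so even day zero could look empty and hide the decline. DSP crosslinking holds it through extraction, provided I do it before lysis.

I can follow nuclear exit with regular fractionation, though labs disagree on recovery, so I'll stain parallel coverslips to check. For the pellets, I'll give intact cells 1 mM DSP for 30 minutes, quench with Tris, include an uncrosslinked control, and pick the sequencing days from the crosslinked series.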